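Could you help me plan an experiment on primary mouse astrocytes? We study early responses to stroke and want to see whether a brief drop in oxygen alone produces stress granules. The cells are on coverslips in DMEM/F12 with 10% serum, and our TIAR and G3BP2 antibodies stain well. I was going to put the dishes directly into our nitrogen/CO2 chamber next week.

Your medium contains pyruvate, which can block hypoxic granules in glioblastoma cells. That evidence is sparse and may not carry over to astrocytes, but it would make a negative result ambiguous.

An hour ahead, rinse the coverslips and divide them among your usual medium, pyruvate-free high-glucose DMEM with glutamine, and that DMEM with 1 mM pyruvate. Retain serum throughout and match each with a normoxic control. Start with one hour below 1% oxygen, extending to two if needed, and fix immediately. Granules confined to hypoxic, pyruvate-free cultures would indicate that pyruvate masks the response.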